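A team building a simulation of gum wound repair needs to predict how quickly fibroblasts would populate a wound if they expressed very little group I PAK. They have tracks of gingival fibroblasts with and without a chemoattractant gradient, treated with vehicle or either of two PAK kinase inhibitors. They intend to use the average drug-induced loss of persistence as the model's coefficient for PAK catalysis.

Measure the drug effect under PI3K co-inhibition before fitting anything. The reason follows from what treated cells contain: inactive PAK, which in fibroblasts seems to pile up as a scaffold and amplify PI3K signalling. Cells with little PAK would lack that effect.

Define G as persistence (net displacement/path length, equal durations) with the gradient minus persistence without it. Let C be the loss from missing catalysis and S the loss from excess signalling. Assuming rough additivity:

G(vehicle) − G(PAK inhibitor) = C + S.

Both compounds can carry S, so averaging retains it. Adding 10 µM LY294002 an hour before tracking aims to remove it:

G(LY294002) − G(both drugs) ≈ C.

This requires that G survives LY294002 alone, PAK remains inhibited and excess signalling is suppressed. Assess that excess beforehand, and again under co-treatment, using phospho-AKT/total AKT, cortactin rings and spreading. It may be absent, as labs obtain differing results and some cancer lines show decreased phospho-AKT.

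Treat C as provisional, because the scaffold mechanism is a model and LY294002 is imperfectly selective. Test the prediction by depleting PAK1 and PAK2, and fit speed separately.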